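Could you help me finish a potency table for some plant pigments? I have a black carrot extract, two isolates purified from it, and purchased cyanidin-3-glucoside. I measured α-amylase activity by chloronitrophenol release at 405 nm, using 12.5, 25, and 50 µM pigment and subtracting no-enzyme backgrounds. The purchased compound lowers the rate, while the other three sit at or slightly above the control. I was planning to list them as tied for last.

Hold the table until you have rates from reaction heat. Black carrot material, purified or otherwise, can make product release look faster than it is, hiding inhibition despite your background subtraction.

1. Set up an isothermal titration calorimeter at 37 °C with about 1 mM substrate (S0). Run a control and each pigment at 100 µM.
2. Give one enzyme injection, reaching about 5 nM, and collect baseline-corrected power P until the reaction ends.
3. Integrate for running heat Q and final heat Qtot. Plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot). Look for a slower, longer reaction with similar final heat.
4. Repeat at 25 µM to separate dose from interference. If inhibition appears there only in the heat data, build your table from those data. A ranking at one concentration gives no inhibition constants.

Other groups' results are mixed, so check where your extract falls by confirming its anthocyanin concentration and matching enzyme, substrate, and pH to your cyanidin-3-glucoside runs.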